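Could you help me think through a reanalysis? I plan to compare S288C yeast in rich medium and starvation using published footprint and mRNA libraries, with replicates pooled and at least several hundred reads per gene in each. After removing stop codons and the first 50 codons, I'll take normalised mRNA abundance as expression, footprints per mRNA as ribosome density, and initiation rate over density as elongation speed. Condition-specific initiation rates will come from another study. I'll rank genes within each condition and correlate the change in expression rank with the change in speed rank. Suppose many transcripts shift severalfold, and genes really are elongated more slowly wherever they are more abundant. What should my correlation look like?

At steady state, ribosome density is proportional to initiation rate divided by elongation speed, so your ratio recovers relative speed. Library normalisation multiplies every gene in a condition by the same factor, which ranking removes, and trimming excludes the pile-ups near start and stop codons.

Written out, your speed is initiation rate × mRNA ÷ footprints. The mRNA measurement therefore appears on both axes, and its errors push the correlation in a positive direction. To hide a real relationship, though, those errors would need to be substantial beside the true changes. Several hundred reads give counting errors of roughly 5% per measurement, whereas many of your transcripts shift severalfold, so that push should be slight.

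You should see a negative correlation: genes that climb in expression rank during starvation will tend to fall in speed rank, and those that drop will tend to rise. Its size will depend on how tightly speed follows abundance and how precise the initiation rates are, so expect a scattered downward trend.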